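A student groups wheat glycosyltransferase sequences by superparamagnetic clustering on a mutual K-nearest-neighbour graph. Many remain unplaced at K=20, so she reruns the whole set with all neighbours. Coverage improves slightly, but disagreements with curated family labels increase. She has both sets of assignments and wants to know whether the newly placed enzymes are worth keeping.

**Why not simply blame the newcomers and discard them?**
Established clusters gained edges too. Their members can contribute most added errors while newcomers are mostly correct.

**How can she tell?**
Evidence for that split is limited, so she should calculate her own: error change = change among sequences clustered in both runs + errors among gained − former errors among lost.

**How can she extend coverage?**
She should cluster at K=2, 6, 20, 64 and all neighbours, each time freezing clusters that melt without splitting and carrying forward only their most central members plus unassigned sequences.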